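Many preparations have a best intensity, beyond which further effort spoils more product than it creates.

Consider bacterial extract used to make proteins in a tube. Sound waves break open the cells, but roughly twice the optimal energy gives a less active extract, possibly because interfering material is released. Warming and spinning it again helps, without guaranteeing full recovery. What carries over is that intensity must be judged by final function.

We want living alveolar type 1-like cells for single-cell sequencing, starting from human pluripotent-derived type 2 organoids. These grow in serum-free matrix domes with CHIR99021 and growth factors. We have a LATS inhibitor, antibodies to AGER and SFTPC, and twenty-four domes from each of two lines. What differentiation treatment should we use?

This job also has an adjustable push followed by a demand that the material still work. The parts correspond as follows.

- Moderate sonication matches LATS inhibition alone.
- Excess sonication matches inhibition with growth support withdrawn.
- Active extract matches intact, living single cells.
- The restorative spin has no known equivalent, so prevention matters more.

In adult-derived organoids, the combined treatment can cause compaction, vacuoles and damaging dissociation, by an unknown mechanism. Choosing by staining would then overpredict yield. Pluripotent-derived cultures may differ, so this is a suspicion to test.

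Begin with inhibitor in complete expansion medium, which induces AGER in adult cultures without any withdrawal. Try 10 µM TRULI for seven days, with a few withdrawal domes alongside. Give both up to thirty minutes in TrypLE at 37°C, pipetting and inspecting every four. Select the medium giving more live AGER-positive singlets per dome, and be prepared for a mixed, mostly transitional population.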